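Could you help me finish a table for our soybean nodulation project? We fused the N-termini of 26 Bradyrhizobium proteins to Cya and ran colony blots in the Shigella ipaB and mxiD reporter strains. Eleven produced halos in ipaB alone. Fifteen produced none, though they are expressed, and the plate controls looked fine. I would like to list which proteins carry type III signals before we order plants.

Listing those fifteen as negative could discard real signals, because an expressed fusion can be secreted without forming a halo. Put all fifteen through the following steps first.

1. Grow each in both strains to exponential phase and centrifuge. Concentrate the supernatant about 25-fold relative to the pellet, then immunoblot both for Cya.
2. Reprobe every sample. The cAMP receptor protein must remain in the pellet to exclude lysis, and IpaD must reach the ipaB supernatant to show that secretion works.
3. Calculate (S/c)/(S/c + P) from unsaturated supernatant (S) and pellet (P) bands, where c is the supernatant-to-pellet ratio of culture volumes loaded. Include known secreted and non-secreted fusions, since there is no validated threshold.
4. Enter "signal" for a clear share released only by ipaB. Enter "no signal" for an empty supernatant or a mere trace of a very abundant fusion, since concentration can make trivial leakage visible.
5. Leave the entry unresolved if expression or controls fail, or if mxiD releases the fusion.

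Note the assay behind each entry. Delivery into soybean cells will need its own evidence.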